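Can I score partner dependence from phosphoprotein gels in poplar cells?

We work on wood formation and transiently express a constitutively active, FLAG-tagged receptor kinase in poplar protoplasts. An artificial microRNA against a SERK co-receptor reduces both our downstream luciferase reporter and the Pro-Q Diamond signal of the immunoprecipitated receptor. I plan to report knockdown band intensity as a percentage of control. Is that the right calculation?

That percentage combines how phosphorylated the receptor is with how much of it you recovered. Depleting a co-receptor can reduce receptor accumulation, which could dim both your band and your reporter. This can happen even when the kinase-dead receptor is more plentiful than the active one, since removing a binding partner differs from stopping catalysis.

The precedent is narrow, namely overexpressed SOBIR1 in N. benthamiana, so find out what poplar does. Start each pull-down with equal total protein and restain the gel with Sypro Ruby. For the receptor band, calculate:

Relative phosphorylation = 100 × (sample Pro-Q / sample Sypro) / (control Pro-Q / control Sypro).

Run kinase-dead receptor to judge background. If receptor amounts are steady or higher after knockdown, shortage is not the explanation.

If they are lower, add an experiment without the microRNA. Co-transfect a neutral plasmid, wild-type SERK or a kinase-dead SERK intended to act as a dominant negative, adjusting DNA doses to match receptor levels. Decreases in both reporter output and relative phosphorylation, compared with wild-type SERK, argue that signalling needs a functional partner.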